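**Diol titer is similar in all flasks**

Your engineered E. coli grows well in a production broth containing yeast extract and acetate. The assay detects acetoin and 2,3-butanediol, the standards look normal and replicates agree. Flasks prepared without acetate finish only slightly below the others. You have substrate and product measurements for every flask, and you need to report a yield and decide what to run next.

Dividing total diols by acetate consumed would credit acetate with product that mostly came from yeast extract. Your control is telling the truth. Subtracting it gives an honest figure near zero, and raising that figure means replacing the broth.

1. Switch to a well-buffered mineral base with trace metals and 5 g/L acetate. Add aspartate once, at 0.88 g/L, or 1.15 g/L as the monosodium salt monohydrate. Asparagine also works, but glutamate and succinate are poor replacements.
2. Supply each liter with 4.5 mg thiamine, 7.5 mg nicotinic acid, 6.8 mg pantothenate, 1.75 mg pyridoxine, 0.53 mg riboflavin, 0.075 mg biotin and 0.05 mg folate. Vitamins that seem dispensable in flasks can matter greatly in reactors.
3. Test a host deleted for ldhA and adhE beside your own. The benefit extends to aerobic growth.
4. Start washed cells at OD600 0.5 and 30°C. For reproducible reactor runs, passage twice in production medium and transfer exponentially growing cells.
5. Vary aspartate, including zero, with and without acetate. Settle on the least that sustains net production, bearing in mind that half the standard amount can nearly halt growth.
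6. Total both products, subtract the matching control and divide by acetate consumed. Flasks should give around 0.25 g/L net and 0.05 g/g.
7. Verify that twice the aspartate increases background without changing net production, and that diols still accumulate once aspartate is gone.
8. To build titer, maintain pH near 7 and restore acetate to 4 g/L with pulses of acetate alone. Avoid substrate-limited continuous feeding.

Support for this fix is limited to E. coli W derivatives and includes no isotope tracing. M9 and small amounts of extract remain untested, so run paired controls if you try either.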